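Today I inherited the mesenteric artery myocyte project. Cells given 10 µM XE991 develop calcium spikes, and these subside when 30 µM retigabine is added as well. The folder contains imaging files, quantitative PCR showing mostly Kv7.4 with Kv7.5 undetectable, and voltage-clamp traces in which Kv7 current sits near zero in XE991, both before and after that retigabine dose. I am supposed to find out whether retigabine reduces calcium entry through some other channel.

Before looking elsewhere, I should ask whether retigabine had any Kv7 current left to work on. That matters when cells rely on Kv7.5-containing channels, because 10 µM XE991 spares around half their current and retigabine can drive it past the original level. Spiking alone would not tell me the block was complete.

These myocytes mainly express Kv7.4, though, which is sensitive to XE991 and hardly recovers with the opener. Better still, the traces show almost no current with both drugs at the doses used for imaging. Published experience with this pairing is inconsistent, so recordings from the actual preparation are the check anyone should make, and I already have them. Restored Kv7 current does not explain the quieting.

I will go ahead with the job as assigned. I will isolate voltage-gated calcium current, keep XE991 in the bath, and record before retigabine, during 30 µM retigabine and after washout. Time-matched vehicle recordings will account for rundown. A reversible fall in inward current would make calcium channels a good candidate for the second target.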